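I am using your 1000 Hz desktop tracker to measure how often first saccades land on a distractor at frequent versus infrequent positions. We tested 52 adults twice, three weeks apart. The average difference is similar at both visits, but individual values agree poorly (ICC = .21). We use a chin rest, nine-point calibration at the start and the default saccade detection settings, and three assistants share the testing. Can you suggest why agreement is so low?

The likeliest cause is sampling noise in the difference score, rather than the tracker. With 60 infrequent-position trials and 30% capture, that proportion alone has a standard error of six percentage points, which can rival the true differences between people.

To tell the causes apart, calculate split-half reliability of the difference within each visit. Plot the halves against each other and recalculate without any bivariate outliers, since a few extreme people can make a noisy score look reliable.

- If reliability is also low, you need more trials. Aim for 150 to 200 usable infrequent-position trials per visit, and estimate the between-visit correlation with a trial-level logistic mixed model.
- If it is good, check for session differences by comparing fixation offsets and data loss across visits and assistants. One calibration allows drift, so validate every block, recalibrating above about 0.5° mean or 1° maximum error. Require central fixation before each trial, and use scripted instructions and the same assistant at both visits.
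- If data quality is good too, behaviour may have changed. Faster saccades are captured more often, so compare latencies. Also check for carryover, especially if the frequent position moved between visits.

Default detection settings are usually adequate, but inspect some traces and rescore using the first saccade over 2° with a latency of at least 80 ms, so small fixational movements aren't counted.

If agreement stays low, average both visits for individual analyses or use overall capture rate, which is usually more reliable. Your group effect remains valid.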